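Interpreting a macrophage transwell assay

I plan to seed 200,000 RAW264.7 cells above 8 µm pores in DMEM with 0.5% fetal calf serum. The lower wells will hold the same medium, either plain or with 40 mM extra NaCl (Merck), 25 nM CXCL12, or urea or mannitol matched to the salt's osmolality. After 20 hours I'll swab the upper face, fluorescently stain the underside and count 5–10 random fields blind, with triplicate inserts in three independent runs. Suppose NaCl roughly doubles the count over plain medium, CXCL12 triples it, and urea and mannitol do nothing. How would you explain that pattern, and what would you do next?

The obvious reading is that extra NaCl promotes migration through something specific to its ions. Mannitol rules out hypertonicity alone, urea rules out total osmolality, and CXCL12 shows that the cells and assay work.

Could endotoxin be responsible, given how sensitive RAW264.7 cells are to it? Anything in the medium or serum is shared by every group, so it would have to arrive with the salt. An extra 40 mM is only about 2.3 mg/ml of a crystalline mineral reagent, a very poor source of bacterial material. Reaching even 0.1 ng/ml would take roughly 40 ng of endotoxin per gram, which is implausible for clean, freshly dissolved analytical salt.

Next, I would run a dose series, add salt above, below or on both sides to separate directed movement from general motility, and compare sodium gluconate with choline chloride to identify the active ion. Those experiments would refine the mechanism, while the basic reading holds: NaCl itself increases migration, less strongly than CXCL12 and independently of osmolality.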